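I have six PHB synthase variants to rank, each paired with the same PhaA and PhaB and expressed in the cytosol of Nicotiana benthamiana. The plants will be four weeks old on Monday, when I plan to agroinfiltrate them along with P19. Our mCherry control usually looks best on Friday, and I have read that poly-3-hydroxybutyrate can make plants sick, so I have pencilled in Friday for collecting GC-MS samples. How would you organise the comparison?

Move the harvest to day 13, and infiltrate the same areas again on day 5. Polymer builds up slowly in the cytosol, so on Friday all six variants could look dead despite bright mCherry.

On Monday, which is day 0, bring the pathway and P19 strains to one OD600, either 0.5 or 1.0, and mix them equally. Use about ten biological replicates per variant, add pathway-free controls and outline each patch. On Saturday, repeat every infiltration, controls included, using fresh cultures. Eight days later, score any injury, then weigh and freeze about 100 mg per sample. Quantify by GC-MS with an internal standard and a pure PHB calibration.

Rank the variants only if your reference synthase clears both the background and the quantification limit. Keep any variant whose final immunoblot is empty, because the enzymes can disappear while their product remains.

This timetable is workable, but the separate contributions of the extra dose and the extra days are unknown. Shorten it only if your own pilot finds measurable polymer sooner.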